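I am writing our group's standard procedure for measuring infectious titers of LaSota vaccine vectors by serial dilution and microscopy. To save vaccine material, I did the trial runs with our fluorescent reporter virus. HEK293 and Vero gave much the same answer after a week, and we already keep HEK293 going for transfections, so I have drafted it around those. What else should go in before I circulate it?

The usual shortcut is to choose cells with a reporter and assume the vaccine will look the same, but visible damage depends on construct and medium. A vaccine may leave HEK293 with only lone rounded cells, giving falsely low titers, and leave DF-1 looking untouched.

Make adherent Vero in serum-free, glutamine-supplemented VP-SFM your default. Specify 15,000 cells in 100 µL per well, with the medium replaced next day by 100 µL of diluted virus plus 1 µg/mL TPCK-trypsin. Require incubation at 37°C and readings on days 4 and 7. Define positives as aggregates or monolayer disruption absent from trypsin-treated mocks.

Report log10(TCID50/mL) as x + d(S − 0.5) − log10(V). Define x as the log10 reciprocal of the last all-positive dilution, d as the log10 step, S as the summed positive fractions from that dilution on, inclusive, and V as inoculum in mL.

Because supporting data are sparse, require a triplicate comparison of cells and media for every new vaccine, favoring early, obvious damage, the highest titer and healthy mocks.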